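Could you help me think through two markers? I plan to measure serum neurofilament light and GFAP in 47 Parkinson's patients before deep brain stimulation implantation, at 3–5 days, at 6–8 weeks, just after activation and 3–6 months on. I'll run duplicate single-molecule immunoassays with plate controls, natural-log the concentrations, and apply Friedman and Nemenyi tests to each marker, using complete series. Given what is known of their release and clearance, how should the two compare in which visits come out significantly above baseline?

Let's follow each protein from the electrode track to the tube. Injured astrocytes release GFAP promptly, and it reaches blood through the disrupted barrier and fluid drainage routes. It peaks within about a day or so and clears with an apparent half-life of roughly one to two days. Astrocytes later make more GFAP as they form a scar, but most of that stays inside the cells. Neurofilament light leaks from damaged axons as they degenerate over weeks, so its serum level rises more slowly, peaks at roughly two weeks to a month, and takes months to settle.

Could we miss GFAP by waiting until days 3–5? We will probably catch its falling side, but the peak would have to be quite small to have vanished by then, which is unlikely after electrodes have passed through brain. Both proteins are partly broken into fragments, but the assays detect circulating forms well, and serum handling should not create different time courses.

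Next, the concentrations become ranks within each patient, so logging changes nothing in these tests. With five visits and 47 complete series, Nemenyi requires a mean rank difference of about 0.9, and more if patients drop out. Consistent rises should clear that, while a small late residue probably won't.

We could also mistake lingering surgical release for an effect of stimulation. Assuming activation takes place around the 6–8 week visit, neurofilament light will still be raised from implantation. We should therefore judge activation against the preceding sample.

We should expect GFAP to be significantly above baseline only at 3–5 days. Neurofilament light should be significantly raised at 3–5 days, at 6–8 weeks and just after activation, with the last of these less certain if activation is much delayed. By 3–6 months, neither is likely to differ significantly from baseline.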